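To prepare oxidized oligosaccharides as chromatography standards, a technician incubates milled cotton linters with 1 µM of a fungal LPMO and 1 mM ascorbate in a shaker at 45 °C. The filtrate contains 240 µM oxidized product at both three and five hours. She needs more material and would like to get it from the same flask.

The customary top-up is enzyme and ascorbate together, but this presumes that the ascorbate is gone. If it remains, another dose may cost product.

Consider where the yield comes from. Approximately, new product equals enzyme added multiplied by the cleavages each molecule completes before it stops. Ascorbate powers those cleavages, but it also reacts with oxygen to give hydrogen peroxide, which in excess damages LPMOs. More ascorbate can therefore shrink the second factor. At about one ascorbate per cleavage, the filtrate accounts for only 240/1000, or 24%, of the supply. Even after oxidation of the solid and side reactions, enough may remain for new enzyme.

This explanation is inferred from limited evidence on bacterial enzymes, so check it on the cotton. Give separate aliquots the starting dose of copper-loaded LPMO, ascorbate, LPMO with ascorbate, or cotton with ascorbate, and leave one untouched. About 20 hours later, measure oxidized dimers and trimers in endoglucanase-digested filtrates:

gain = concentration × (final volume/aliquot volume) − untouched concentration.

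If only LPMO-supplemented aliquots gain, feed the flask enzyme alone, unless including ascorbate increased that gain.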